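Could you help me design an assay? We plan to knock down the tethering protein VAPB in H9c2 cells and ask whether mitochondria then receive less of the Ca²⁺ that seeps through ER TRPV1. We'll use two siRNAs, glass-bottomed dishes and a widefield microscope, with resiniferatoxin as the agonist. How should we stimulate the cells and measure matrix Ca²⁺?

You are looking for a reduction in something that is already small. If the normal response lies beneath what an instrument can resolve, a weakened response will look exactly the same, however real the difference.

Your normal response is whatever reaches the matrix after SERCA has pumped much of the seepage back. It may barely exceed the resting level of roughly 0.1 µM. Control and knockdown traces could therefore both be flat, and you would lose any evidence that the tether matters.

The FRET probe 4mtD3cpv is attractive for comparing groups, but it misses this leak in H9c2 cells while responding perfectly well to ATP. Use mito-R-GECO1, whose advantage probably comes from higher affinity, perhaps helped by its dynamic range. Transfect 48 hours ahead, and establish a response in control siRNA cells first. Titrate resiniferatoxin as far as 10 µM, ideally with an ER sensor, which will also tell you whether knockdown changes the release itself. Run a matrix pH control too, as the red probe brightens with alkalinization.

Add the agonist on the stage, take a frame every 5 seconds for several minutes, and compare (F − F₀)/F₀ with vehicle in each group, F₀ being background-subtracted baseline fluorescence. Stay within that early window. By 30 minutes, resiniferatoxin itself lowers matrix Ca²⁺ and reduces the very contacts you want to study.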